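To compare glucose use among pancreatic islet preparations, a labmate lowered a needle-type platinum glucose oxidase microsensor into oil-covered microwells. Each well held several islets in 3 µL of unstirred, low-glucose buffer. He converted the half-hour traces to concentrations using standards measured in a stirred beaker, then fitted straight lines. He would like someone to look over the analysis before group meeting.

These slopes may understate uptake. The needle responds to enzyme-generated peroxide, which disperses in a beaker but can collect in a microwell. He should check with an enzyme-free electrode and islet-free wells, keeping his analysis if interference is slight and the blanks read accurately.

Substantial peroxide requires modeling both species. He should measure its decay constant, kP, in peroxide-only wells, then fit hours of background-subtracted current, corrected for any evaporation, to a·exp(−kP·t) + c·exp(−kt). The glucose amount falls as exp(−kt), and subtracting the sensor's own consumption constant from k isolates the islets' share.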